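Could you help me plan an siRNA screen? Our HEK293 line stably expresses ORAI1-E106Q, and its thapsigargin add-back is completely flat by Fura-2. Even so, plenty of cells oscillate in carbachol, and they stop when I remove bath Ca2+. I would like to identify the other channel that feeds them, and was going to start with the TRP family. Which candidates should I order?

An add-back trace rises only when influx outpaces clearance enough for Fura-2 to register it. Spiking apparently needs less, so your other channel could be incompletely blocked ORAI. E106Q can leave HEK293 cells oscillating, although it largely stops HSG cells.

Before ordering, image your line beside parental and ORAI triple-knockout cells in carbachol and 2 mM Ca2+, then add 5 µM Gd3+. If knockouts quickly fall silent while yours continue until Gd3+ arrives, residual ORAI entry is the likely source. Screen for other channels if sustained spiking survives the triple knockout.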